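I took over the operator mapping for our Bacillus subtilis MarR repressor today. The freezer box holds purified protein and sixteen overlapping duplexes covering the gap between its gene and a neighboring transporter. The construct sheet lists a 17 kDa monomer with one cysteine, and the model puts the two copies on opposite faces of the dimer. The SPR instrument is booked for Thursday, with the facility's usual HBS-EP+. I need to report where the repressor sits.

That cysteine decides my buffer. The two copies cannot reach each other, but either could reach another dimer. Without reductant I might be weighing disulfide-linked multimers, and all sixteen duplexes could look positive.

I will therefore include fresh 1 mM DTT from the very first injection, in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20. That serves for both running and dilution. New preparations get 1 mM TCEP, although carryover will not protect diluted samples. The inherited stock needs reducing beforehand.

I will inject 10, 100 and 1,000 nM and include an unrelated duplex. Late, reference-subtracted responses get divided by the expected one-dimer signal, which is captured DNA response × (34 kDa/probe mass in kDa) × 0.78. Ratios well above one would suggest multimers or several sites. Then I can trim and align the hits.

If everything binds, I will check oxidation before touching concentration, salt or competitor. I do not know that this protein is susceptible, so I will compare reduced, untreated and peroxide-treated aliquots by mass photometry.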